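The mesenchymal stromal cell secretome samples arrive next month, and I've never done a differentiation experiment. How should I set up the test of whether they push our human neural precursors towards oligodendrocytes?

Compare the secretome with matched unconditioned medium, and use this month to show that your precursors can make oligodendrocytes at all. Human cells can take six weeks or more, so start now.

1. Ask the supplier for medium incubated without cells and processed identically, ideally free of serum and platelet lysate, which affect fate themselves. Aliquot everything at minus 80°C.

2. Seed about 30,000 cells per cm² on polyornithine/laminin in DMEM/F12 with N2 and B27. Replace expansion factors with PDGF-AA at 10 ng/mL for one to two weeks, then withdraw it for another two to four.

3. For a positive control, add T3 at about 40 ng/mL on withdrawal. Omit this extra T3 from test wells to leave room for improvement.

4. Test secretome and control medium at 10%, 25% and 50% throughout, or lower if concentrated, alongside untreated wells. Half-feed every two to three days. Use triplicate wells, three independent runs and preferably several donors.

5. Count OLIG2, O4 and later MBP-positive cells blind, plus GFAP and total nuclei, to distinguish fate from growth. Stain O4 on live cells before fixation, because detergent strips the antigen.

If the pilot yields almost no O4, pattern with retinoic acid and SAG if your cells are iPSC-derived. Purchased oligodendrocyte progenitors are quicker, but test maturation rather than lineage choice.

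Keep base medium and passage consistent, since Neurobasal/B27 or extended passaging can hide early glial responses to monocyte-conditioned medium. Your longer stromal assay may differ, but try earlier-passage cells and a second base before calling the secretome inactive.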